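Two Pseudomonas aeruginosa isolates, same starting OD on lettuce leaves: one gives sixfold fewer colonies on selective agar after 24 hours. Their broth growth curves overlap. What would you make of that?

It could well be a real difference in survival on leaves, but I wouldn't call it that until you've shown that both isolates start at the same viable count and plate equally well. Overlapping broth curves say little about either, or about tolerance of drying. Sixfold is also within the scatter between individual leaves, so it needs to repeat.

I'd consider these explanations, in this order:

- One isolate may recover poorly on selective agar. Cetrimide and similar agents can suppress cells stressed on a leaf, and isolates differ in sensitivity. If you use LB-triclosan, rinsing or diluting in PBS can itself sensitize cells to the triclosan, some strains more than others. Plate the same samples on nonselective agar too. If the gap closes, it comes from injury or plating efficiency, and you should count on the gentler medium. For the PBS problem, try processing in LB or selecting on Vogel-Bonner minimal agar without triclosan, and check recovery from leaves.
- Equal OD may not mean equal CFU. Mucoidy, clumping and pigment all shift the relationship. Wash cells from the same growth phase, plate each inoculum, and normalize to counts from leaves sampled just after inoculation.
- One may really survive or grow less well. Differences in tolerance of desiccation, oxidative stress or scarce nutrients wouldn't show in rich broth. A gap that shrinks at high humidity would point to drying.
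- One may be harder to remove from the leaf. Compare a rinse with a homogenate of the rinsed tissue, and homogenize routinely if many cells stay behind.

One experiment covers most of this. Inoculate five or six leaves per isolate per time point, matched for age, and harvest at 0 and 24 hours. Homogenize and plate on both agars, including uninoculated leaves to check background. Incubating the nonselective plates at 42 °C suppresses much of the leaf flora, provided both isolates plate well at that temperature. Read again at 48 hours for slow colonies, and compare log changes across three independent runs.

If the gap develops over time and persists on both media in homogenates, you have a leaf fitness difference. A 1:1 competition with neutrally marked strains would be a good confirmation.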